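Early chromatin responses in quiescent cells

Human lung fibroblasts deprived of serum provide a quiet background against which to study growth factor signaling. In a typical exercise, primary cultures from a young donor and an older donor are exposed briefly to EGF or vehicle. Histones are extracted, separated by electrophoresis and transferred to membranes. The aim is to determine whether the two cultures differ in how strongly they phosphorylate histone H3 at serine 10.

The choice of antibody largely determines the answer. In starved fibroblasts, EGF detectably increases serine-10 phosphorylation on tails dimethylated at lysine 9. Because these methyl groups obstruct many H3S10ph antibodies, both cultures may falsely appear unresponsive. Use an H3K9me2S10ph antibody as the principal probe, accompanied by conventional H3S10ph and total H3 blots.

Verify specificity on nitrocellulose bearing 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides. Reject a dual-mark antibody that binds any of the first three.

Following about 24 hours of starvation, apply 750 pM EGF for 30 minutes. Cell cycle distributions must match across conditions, because the dual mark is abundant in mitosis. Block membranes in BSA and keep each antibody within its linear range. For each donor and mark, calculate:

Fold change = (band / total H3) / mean vehicle (band / total H3).

Never add or compare intensities from different antibodies.

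Direct evidence for this pattern is limited, and results differ among laboratories. Confirm it by examining both marks in each donor's cells.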